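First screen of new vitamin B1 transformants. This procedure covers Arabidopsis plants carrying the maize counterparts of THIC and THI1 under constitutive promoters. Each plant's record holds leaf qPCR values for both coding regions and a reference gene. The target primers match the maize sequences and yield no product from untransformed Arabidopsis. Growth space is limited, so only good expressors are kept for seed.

Declining native transcripts can disguise a productive THIC and THI1 line when the primers detect both native and added copies. These primers detect only maize transcripts, so the standard screen applies.

1. Check that controls without reverse transcriptase are blank, because insert DNA would also amplify.
2. Normalize both targets to the reference gene to correct for loading.
3. Express values relative to a low but verified expressor, since untransformed plants provide no baseline.
4. Keep plants high for both targets, and assay vitamins in their progeny, because expression does not guarantee accumulation.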